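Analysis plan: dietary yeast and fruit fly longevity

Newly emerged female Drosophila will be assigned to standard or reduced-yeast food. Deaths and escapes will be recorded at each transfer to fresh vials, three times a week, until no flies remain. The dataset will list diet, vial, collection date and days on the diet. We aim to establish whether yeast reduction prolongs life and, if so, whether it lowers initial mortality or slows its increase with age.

**Primary outcome.** We will report the Cox hazard ratio and Kaplan–Meier curves, timed from diet assignment, with escapes censored.

**Replication.** The experiment will be repeated with separate parents, food batches and start dates. Additional vials within one run will not count. Gompertz slope and baseline estimates offset each other, so shifted early deaths can transform their split while preserving the overall benefit. Even intervals bootstrapped by vial exclude differences between runs.

**Estimation.** Within each run, we will fit h(t) = a·exp(bt), letting both parameters depend on diet, and tabulate a and doubling time, ln(2)/b, with intervals. We will overlay fitted and observed curves, then refit with delayed entry and with the longest lives censored.

**Decision rule.** Diet effects on slope will be compared using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), as will effects on log baseline. Classification requires recurrence in both direction and magnitude. Significance in one run will never suffice.

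**Limitation.** These precautions rest on limited mouse evidence. Comparing our runs will provide a first check of stability in flies.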